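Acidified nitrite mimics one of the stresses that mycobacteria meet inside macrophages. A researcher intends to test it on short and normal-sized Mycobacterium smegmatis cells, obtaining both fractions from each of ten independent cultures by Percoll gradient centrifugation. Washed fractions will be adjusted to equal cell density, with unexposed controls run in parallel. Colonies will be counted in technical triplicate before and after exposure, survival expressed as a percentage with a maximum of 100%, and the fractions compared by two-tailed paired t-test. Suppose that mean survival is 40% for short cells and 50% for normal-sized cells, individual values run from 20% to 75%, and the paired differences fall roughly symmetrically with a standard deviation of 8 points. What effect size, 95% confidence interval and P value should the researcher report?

The obvious reading is that this is a standard paired comparison with ten pairs. Each culture supplies one survival value for each fraction once its technical triplicates have been averaged, so there are 9 degrees of freedom.

The mean difference is 50 − 40 = 10 percentage points. Its standard error is 8/√10 = 2.53 points, giving t = 10/2.53 = 3.95 and a two-tailed P of about 0.003. The critical t value for 95% confidence is 2.262, so the margin is 2.262 × 2.53 = 5.7 points. The standardised paired effect size is 10/8 = 1.25.

What could undo this is the bounded scale. Percentages that pile up near zero or are capped at 100% can give compressed, skewed differences, and capping can bias the mean. A t interval based on only ten pairs might then mislead. For that to matter, however, some observations would have to lie at or near a limit. Here they run from 20% to 75%, so none of these values has been capped and all are well clear of both ends. The test also depends on the distribution of the paired differences, and these are roughly symmetrical. There is no reason to transform the data or switch to a rank test.

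The straightforward analysis therefore holds. The researcher should report that survival after acidified nitrite was **10 percentage points lower in short cells** than in normal-sized cells (40% versus 50%), with a **95% confidence interval of 4.3 to 15.7 points**, paired t(9) = 3.95, **P ≈ 0.003**, and Cohen's dz = 1.25, from ten independent cultures.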